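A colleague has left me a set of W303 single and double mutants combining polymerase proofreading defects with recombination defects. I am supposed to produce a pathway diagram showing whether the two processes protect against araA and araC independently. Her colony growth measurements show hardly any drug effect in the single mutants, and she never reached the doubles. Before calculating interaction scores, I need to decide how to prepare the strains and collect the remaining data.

The standard way to make yeast respond to a nucleoside analogue is to add a transporter and one kinase, but here that spends a gene on the wrong step. On the right medium, ara drugs are limited chiefly by their initial phosphorylation. Deoxycytidine kinase alone might activate araA feebly, with no useful help from yeast adenosine kinase, and I could mistake missing drug activity for a missing genetic interaction.

First, and most importantly, every strain gets both human ADK (adenosine kinase) and human DCK (deoxycytidine kinase). A single LEU2 insertion will carry ADK with the TEF1 promoter and CYC1 terminator, and DCK with the ADH1 promoter and terminator. I need neither hENT1 nor herpes thymidine kinase.

Second, I will correct any ade2 and ura3 defects and use defined medium from which thiamine, adenine, uracil and leucine are absent. That is where I can rely on endogenous transport. Thiamine omission may derepress transporters, but that mechanism is unproven.

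Third, I will calibrate each drug using the engineered parent, a kinase-free control and an engineered Pol δ proofreading mutant, following threefold dilution spots for five days.

Fourth, I will adjust from 10–20 μM until the Pol δ control suffers and the parent does not. Those concentrations apply to strains that also have hENT1 and thymidine kinase, so they are only a guide. Pol ε proofreading mutants should need more. For interaction scores, I also need doses that leave the single mutants measurable growth.

Fifth, I will blot the whole panel for both kinases, since uneven expression could pass for synergy. Gemcitabine checks specificity, because proofreading mutants should respond to it much as their parent does.

Only then will I compare each double mutant's relative growth with the product of its singles. If sensitivity remains poor with both proteins present, I will add hENT1. Any later EdU labelling would call for hENT1 plus thymidine kinase.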